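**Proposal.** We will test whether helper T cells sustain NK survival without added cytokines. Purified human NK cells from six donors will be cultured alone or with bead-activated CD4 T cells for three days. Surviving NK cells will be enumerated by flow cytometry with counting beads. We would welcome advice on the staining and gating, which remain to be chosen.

**Review.** Your endpoint requires recognising one cell type equally well in two environments. Identity markers often fail at this, because new conditions bring them out on other populations. In retinal cultures, for example, migrating glia can carry a neuronal tubulin and be measured as regrowing axons.

Here the customary choice would be to remove everything bearing CD3 or CD4. Any NK cells so removed would look like deaths in the mixed wells, concealing a survival benefit.

Expect that problem: roughly 6–40% of NK cells can gain CD3 from activated T cells, and many stain weakly for CD4. Please specify a purity check, followed by labelling of the NK cells before mixing (5 µM CFSE, 10–15 minutes, room temperature, then quench and wash). Include unlabelled NK cells to check for dye toxicity, and keep antibodies out of the FITC channel. Count live, CFSE-positive singlets in both arms, confirming CD56 but retaining CD3-positive and CD4-dim events.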